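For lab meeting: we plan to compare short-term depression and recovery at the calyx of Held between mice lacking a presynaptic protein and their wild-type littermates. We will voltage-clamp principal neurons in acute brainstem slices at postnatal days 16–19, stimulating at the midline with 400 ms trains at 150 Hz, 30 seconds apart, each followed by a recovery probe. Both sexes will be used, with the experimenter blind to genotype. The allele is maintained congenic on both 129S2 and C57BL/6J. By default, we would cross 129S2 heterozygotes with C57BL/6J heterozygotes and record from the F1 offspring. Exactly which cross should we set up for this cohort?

We need a background that leaves the synapse healthy and makes the two genotypes as alike as possible. Crossing the two congenic heterozygotes gives a quarter knockouts and a quarter wild types, so about two of each in a litter of eight. Every pup carries one 129S2 and one C57BL/6J set of autosomes, making the background essentially uniform. Intercrossing those F1 animals would lose that advantage.

Could hearing differences matter? C57BL/6J mice lose high-frequency hearing over months, whereas we record about a week after hearing begins, and both genotypes will share the same background susceptibility. The callosal defects of some 129 mice concern a forebrain tract, while our midline electrode stimulates the trapezoid body. Nor should background differences in recovery cause much carryover between trains. We deliver 60 stimuli and then wait 30 seconds, several times a slow recovery constant of a few seconds.

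Next we have the DNA flanking the allele. Even ten backcrosses can leave roughly 20 centimorgans of donor sequence, around one percent of the genome. If the allele came from 129 cells, our knockouts will be 129/129 there and our wild types 129/B6. That is the ordinary limitation of a congenic knockout, with only one haplotype differing where a pure B6 cross would have two. Pure 129S2 could reduce it further, depending on the donor, but nothing given points to a linked modifier of release that would justify switching.

Finally, the direction of the cross sets the maternal environment, the mitochondria and the sex chromosomes of the males. These are shared by littermates of the same sex, and keeping one direction holds them constant across litters too. B6 females are generally the more productive breeders, which settles the choice on practical grounds.

We run little risk of a background artefact with the default. We should cross heterozygous C57BL/6J females with heterozygous 129S2 males and record from their F1 knockout and wild-type offspring.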